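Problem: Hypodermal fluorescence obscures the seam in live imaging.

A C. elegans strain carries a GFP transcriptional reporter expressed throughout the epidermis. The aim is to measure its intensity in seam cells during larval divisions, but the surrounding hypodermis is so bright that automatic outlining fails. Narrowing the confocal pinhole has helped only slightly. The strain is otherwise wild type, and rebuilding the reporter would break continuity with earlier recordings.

Remedy: Add an intron-spaced GFP hairpin driven by dpy-7syn1. Do not substitute native dpy-7, which has weak activity in dividing seam cells. Dismissing RNAi because it is systemic would discard a workable fix. This design, apparently with the syn1 variant, can remove much of the hypodermal glare without visibly dimming the seam, even with normal RNAi transport.

Verification: Expect seam signal to persist, but evidence is sparse and laboratories differ on spread. Before quantifying, test separate hypodermal and seam reporters at your imaging stage, using exposures set on non-carrier siblings. Modest seam losses would bias your measurements.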